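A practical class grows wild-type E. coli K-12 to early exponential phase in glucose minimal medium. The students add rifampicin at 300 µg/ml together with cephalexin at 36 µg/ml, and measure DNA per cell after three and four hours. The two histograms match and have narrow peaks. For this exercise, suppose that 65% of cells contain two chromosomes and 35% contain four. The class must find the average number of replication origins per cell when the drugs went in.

**1. The usual approach equates final chromosomes with starting origins. What is its weakness?**

It also counts any origins made after treatment begins. This matters when chloramphenicol is used to stop initiation: translation halts quickly, yet cells near initiation can still fire. Those rounds finish and give narrow peaks, so the count is only an upper bound, perhaps a quarter too high.

**2. Does that problem affect this class?**

No. The students used rifampicin, which stops initiation sooner, and a wild-type strain gives no reason to suspect excessive DnaA activity. Cephalexin blocked division, and the matching histograms with discrete peaks indicate that forks finished. The usual reading applies.

**3. What should they report?**

They should weight each chromosome number by its fraction: 2 × 0.65 + 4 × 0.35 = 2.7 origins per cell, with no correction. They should name the drugs, since even rifampicin is not proven to act instantly. Reports of the chloramphenicol excess are mixed, so anyone considering that substitute should first compare both drugs on a split culture, each with cephalexin.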